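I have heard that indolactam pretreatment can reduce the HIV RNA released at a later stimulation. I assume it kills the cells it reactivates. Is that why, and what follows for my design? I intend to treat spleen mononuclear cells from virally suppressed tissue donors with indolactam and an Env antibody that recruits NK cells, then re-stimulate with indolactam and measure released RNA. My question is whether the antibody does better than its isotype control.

The drop is real in blood cells, where you should expect it in around half of suppressed donors. Your explanation is only one candidate, however. Responsive cells might be lost, or they might survive and respond weakly, and released RNA cannot distinguish the two. Whether your spleen cultures share the effect is something to measure.

The design follows without choosing a mechanism. Let V be the final RNA after vehicle pretreatment. Let indolactam multiply it by a, the isotype antibody by a further factor c, and Env recognition by a further factor k. Four pretreatments then separate the terms:

1. Vehicle gives V.
2. Indolactam alone gives V × a.
3. Indolactam plus isotype gives V × a × c.
4. Indolactam plus Env antibody gives V × a × c × k.

Dividing arm 4 by arm 1 credits the antibody with all three factors. Dividing arm 4 by arm 3 isolates k but tells you nothing about a. Although a cancels on paper, a small a can push both readings so low that k cannot be estimated. A null could then reflect either a hidden effect or an antibody that does little.

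Set up all four arms in replicate for every donor in every run, with antiretrovirals throughout, 1 μM indolactam where used, and equal antibody concentrations. After seven days, purify CD4 cells and give every arm 1 μM indolactam. Measure supernatant RNA three days later.

Estimate a from arms 2 and 1, and report k for all donors, grouped by whether indolactam alone lowered RNA. Next comes the decisive check: multiply arm 3 by the k you expect, and ask whether your assay could resolve that change. If it could not, call a null inconclusive and repeat with more cells or replicates, which may help. If it could, even with a below one, make no claim about cell death and accept k as the antibody's added effect on inducible RNA under this regimen.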